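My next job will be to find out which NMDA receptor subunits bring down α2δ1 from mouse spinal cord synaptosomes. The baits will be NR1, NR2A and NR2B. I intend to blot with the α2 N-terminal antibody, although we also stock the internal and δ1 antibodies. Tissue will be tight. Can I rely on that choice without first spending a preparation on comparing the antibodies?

Yes, I can go straight to the experiment with my ordinary input and IgG controls. The error I want to avoid comes from relying on the internal antibody, SAB2107922, against residues 527–576. In periaqueductal gray it finds α2δ1 with NR2A and largely misses it with NR1 and NR2B, whereas the N-terminal antibody finds it with all three. Whether spinal cord has the same problem is unknown, but I would choose the N-terminal antibody either way, so a pilot would not change my plan.

These are my steps.

1. I will put about 800 µg of synaptosomal protein in 2 mL of 50 mM Tris-HCl, pH 7.5, 50 mM NaCl and 1% NP-40, with protease and phosphatase inhibitors.
2. Keeping everything at 4 °C, I will sonicate twice for 10 seconds and solubilize overnight.
3. I will save some input, then precipitate each subunit in parallel with control IgG.
4. After washing the beads, I will elute at 100 °C for 10 minutes in reducing 2× Laemmli buffer, separate on 12% gels, and transfer to 0.2 µm PVDF.
5. I will probe every precipitate with Sigma C5105, against residues 1–15, and look near 150 kDa. Any statement about selectivity will rest on this step.
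6. I can confirm with HPA008621, remembering that reduced δ1 runs far below α2.

If someone later tries the internal antibody and gets a different pattern, I will load the eluates to equal, unsaturated N-terminal signals and probe with the internal and δ1 antibodies. Should the internal signals even out, I can load more or stay with C5105. Should the gap remain with δ1 present, I will go by the N-terminal and δ1 signals. Should δ1 be missing, I will verify the N-terminal band before calling an association. Without spare eluate, I will go by N-terminal signal above IgG.

I will use the first preparation for the real experiment and put C5105 on every lane.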